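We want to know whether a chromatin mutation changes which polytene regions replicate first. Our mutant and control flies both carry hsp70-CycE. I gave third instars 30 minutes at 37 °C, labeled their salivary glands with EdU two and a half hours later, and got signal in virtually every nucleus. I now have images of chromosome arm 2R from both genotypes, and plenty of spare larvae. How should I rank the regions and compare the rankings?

Make new slides before ranking anything. After 37 °C, nuclei enter S phase late and at scattered times, probably because they recover unevenly from a transcription block. Your fully labeled slides therefore mix stages, and a different mixture could masquerade as a mutant phenotype.

The key change is to heat at 35 °C for 30 minutes, which narrows entry to roughly 20 minutes. Pick larvae about to pupate, since younger ones have their own S phases under way. After 70–90 minutes at room temperature, dissect, label for 7–10 minutes in PBS containing 4 µM EdU, and fix at once.

The support for this temperature is qualitative, and your mutation could shift the schedule. Sample each genotype every ten minutes from 60 to 100 minutes, with unshocked larvae of matching stage. Take the first time when nearly all nuclei show early patterns, with bright decondensed sites and unlabeled compact bands.

Then rank regions by how often they are labeled in the earliest nuclei. Compare genotypes within that pattern class, treating each larva as a replicate.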